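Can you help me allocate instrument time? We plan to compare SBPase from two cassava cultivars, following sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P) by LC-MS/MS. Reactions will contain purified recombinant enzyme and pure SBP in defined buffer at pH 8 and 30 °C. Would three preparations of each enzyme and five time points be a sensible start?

Counting runs makes sense provided that each peak represents material available to the reaction, since an unreactive contribution would inflate it. In cassava leaf extracts, about half the apparent SBP stays unlabelled in ¹³CO₂, making SBPase seem unduly restrictive. The probable source is a segregated pool or a leaf compound that passes for SBP.

Your tubes, though, contain neither compartments nor leaf metabolites. All the SBP is what you added, and the enzyme can reach it.

Go ahead with those thirty samples, plus ordinary standards and enzyme-free blanks. Use the calibrated totals directly, fit rates while S7P rises linearly, and treat each enzyme preparation as one replicate.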